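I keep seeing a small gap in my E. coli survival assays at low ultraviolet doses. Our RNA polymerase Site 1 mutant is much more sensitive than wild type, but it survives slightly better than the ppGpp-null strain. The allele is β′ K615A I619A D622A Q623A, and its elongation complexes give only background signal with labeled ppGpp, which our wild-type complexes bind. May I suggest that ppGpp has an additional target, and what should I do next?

Most people would quantify the gap and then look for other targets, and that is right here. Incomplete inactivation is a concern when an allele spares guanine recognition, as the traditional phosphate-contact mutant does. Yours removes those base contacts, and you have verified loss of binding in elongation complexes. Count colonies from independent cultures at the low doses, normalize to unirradiated controls, and report the difference with its uncertainty. If it holds, propose a small additional ppGpp contribution and test candidate targets in your mutant background.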